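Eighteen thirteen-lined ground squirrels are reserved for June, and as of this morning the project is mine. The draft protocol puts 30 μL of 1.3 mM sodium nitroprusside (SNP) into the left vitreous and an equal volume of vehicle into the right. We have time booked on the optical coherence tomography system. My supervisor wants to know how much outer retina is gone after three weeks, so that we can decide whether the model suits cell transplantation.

What will I measure that loss against? The right eye is tempting, but SNP at this dose can injure it as well. With equal starting thicknesses, a left-eye loss t and a right-eye loss c appear as 1 − (1 − t)/(1 − c). A true 30% loss would look like roughly 18% if the other side lost 15%, and we might reject a usable model. Subtracting the right eye's change from baseline would also cancel real damage. Above all, then, I need animals that never receive SNP.

First, I will randomize the squirrels, balancing age and running both groups in the same season. Twelve will follow the draft, and six will get matched vehicle injections in both eyes. I am making the treated group larger because some may not respond.

Second, I will scan both eyes before injection and on days 1, 3, 7, 14, and 21. Early distortion takes a week or two to settle, so I will judge thinning only from day 14.

Third, because lesions are patchy, I will take volumes and follow several registered locations, noting outer band integrity and lesion extent along with thickness.

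Fourth, I will express each eye's loss as 1 − follow-up thickness/baseline thickness. My supervisor's answer is the mean for SNP eyes minus the mean for control animals, with each control's two eyes averaged into one value.

Fifth, I will compare the treated squirrels' right eyes with the controls in that same way. The grader will see coded scans, and I will report how many eyes have lesions.

Leaving the right eye uninjected would not guarantee a healthy reference. Nor can I use a correction factor, since the evidence is sparse, lacks histology, and establishes neither a mechanism nor a typical bias. The fifth step will show what happens in our colony.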